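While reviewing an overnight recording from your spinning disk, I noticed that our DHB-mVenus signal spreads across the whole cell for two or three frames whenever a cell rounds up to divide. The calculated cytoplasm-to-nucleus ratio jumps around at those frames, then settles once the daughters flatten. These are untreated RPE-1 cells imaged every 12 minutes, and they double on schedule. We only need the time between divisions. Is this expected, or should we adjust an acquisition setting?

This is expected, and you don't need to change any settings. When the nuclear envelope breaks down in mitosis, DHB-mVenus spreads through the cell. There is no separate nucleus to measure, so the ratio is meaningless until the envelope reforms. Two or three frames is about 24 to 36 minutes, which is normal for RPE-1 mitosis, and doubling on schedule suggests the cells are tolerating the imaging.

To get the time between divisions:

- Use the same landmark for every division. Anaphase is best if you have an H2B channel; otherwise, take the first frame with two daughters.
- Calculate the interval from a cell's birth to its own division. Your 12-minute sampling is ample for a cycle of roughly 16 to 24 hours.
- If you plot the ratio, blank the frames from rounding until the daughters flatten. If your software calls divisions from the drop in ratio, require it to stay low for several frames so the jumps aren't counted twice.
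- Check 20 or so tracks by eye, since trackers most often swap or lose cells at mitosis.

You need two successive divisions per measurement, so an overnight recording will catch few complete cycles and favour the fastest. If your runs are that short, extend them to 48 to 72 hours and seed sparsely enough to avoid confluence.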